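Primary lung alveolar cells are grown beside supporting fibroblasts. Give the same companions to alveolar cells made from stem cells, and they lose identity markers, appearing a poorer copy than they are. Identical treatment penalises whichever candidate it suits less.

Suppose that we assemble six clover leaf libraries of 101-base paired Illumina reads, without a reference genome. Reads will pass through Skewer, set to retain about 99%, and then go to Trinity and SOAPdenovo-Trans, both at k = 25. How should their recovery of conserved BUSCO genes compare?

Here too, unlike candidates receive one preparation, so their scores partly measure how well it suits them. The assemblers correspond to the two cell types, and gentle trimming to the fibroblasts. Which suffers has to be known from experience. Trinity usually gains slightly, whereas SOAPdenovo-Trans can lose about half its BUSCO recovery, probably because residual errors or adapters disrupt its graph. Expect Trinity to lead by a misleadingly wide margin.

Trimming should therefore follow the assembler. For SOAPdenovo-Trans, correct the raw reads with Rcorrector, then run Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if nearly a quarter disappear. Trinity may still lead at k = 25. On strictly filtered reads, however, SOAPdenovo-Trans can match or exceed it at k = 21 or with multiple k-mers, so test those settings on the clover before ranking them.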